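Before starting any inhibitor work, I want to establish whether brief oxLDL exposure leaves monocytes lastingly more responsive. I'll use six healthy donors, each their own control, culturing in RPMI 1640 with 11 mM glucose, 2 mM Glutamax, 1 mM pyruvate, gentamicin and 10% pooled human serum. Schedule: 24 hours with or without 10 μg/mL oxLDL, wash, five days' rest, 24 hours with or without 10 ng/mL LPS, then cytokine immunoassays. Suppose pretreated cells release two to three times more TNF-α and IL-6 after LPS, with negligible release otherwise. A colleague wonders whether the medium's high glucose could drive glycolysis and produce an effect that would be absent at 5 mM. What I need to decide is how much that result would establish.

Let's follow the glucose first. Both arms receive 11 mM, so glucose alone cannot create the difference, and your colleague's idea requires oxLDL priming to work at 11 mM but vanish at 5 mM. Glucose enters through transporters that are half-saturated at roughly one to several millimolar, then meets hexokinase, which saturates far lower. Flux is therefore governed mainly by the cell's transporters, enzymes and demand. We might see a somewhat different effect size at 5 mM, but losing a two- to threefold effect is unlikely. The extra glucose also guards against depletion during the rest.

Now we follow the cytokine. Negligible release without LPS argues against leftover stimulation. Output per well does depend on how many cells survive and stay attached, but we would need two to three times as many to explain everything, which a count at harvest would readily reveal.

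We can take the result as establishing that brief oxLDL exposure leaves these monocyte cultures more responsive to LPS five days later, which is a sound basis for starting inhibitor work. It doesn't yet establish a glycolytic or epigenetic mechanism, or that this happens in people. A 5 mM comparison is an optional extension and needn't hold us up.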